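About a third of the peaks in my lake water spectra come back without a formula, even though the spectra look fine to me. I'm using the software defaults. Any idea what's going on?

My first guess is that many are isotope peaks or noise, which default settings often leave unassigned. A third by count can be harmless, so check their share of total intensity. If it is only a few percent after removing isotopes, you are probably fine.

Sort the unassigned peaks by height and look for these patterns:

1. Peaks 1.00335 above a stronger assigned peak are carbon-13 partners. Turn on isotope matching.

2. Peaks near the detection threshold that vanish in replicates are noise. Raise the signal-to-noise cutoff to about 6.

3. Failures that increase with mass, or errors that aren't centered on zero, suggest calibration. Recalibrate internally on known CHO series, then assign within about 0.5 ppm for FT-ICR or 2 ppm for Orbitrap.

4. Strong series spaced by 14.0157 suggest restrictive formula rules. Try up to four nitrogens, two sulfurs, H/C of 0.3 to 2.5 and O/C up to 1.2. Check the ion type too, allowing sodium adducts in positive mode or chloride in negative.

5. Peaks shared with the blank, or with unusual mass defects, are probably contaminants or salt clusters. Exclude them and desalt more thoroughly next time.

If nothing stands out, run Suwannee River fulvic acid the same way. A similar failure rate points to the settings or instrument. Resist simply widening the tolerance, which mostly adds wrong formulas.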